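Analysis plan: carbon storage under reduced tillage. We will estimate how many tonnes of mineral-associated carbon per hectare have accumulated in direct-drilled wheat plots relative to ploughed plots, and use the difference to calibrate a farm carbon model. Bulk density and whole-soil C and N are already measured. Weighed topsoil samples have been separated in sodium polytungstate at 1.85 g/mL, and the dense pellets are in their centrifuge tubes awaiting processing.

We will dry the pellets unwashed at 50 °C, after aspirating the liquid and confirming that the reagent contains negligible C and N. Rinsing sodium-saturated soil mobilises organic matter. Three washes can remove roughly a tenth of total soil carbon, and richer plots may lose more, distorting the tillage difference passed to the model. Each pellet will be weighed, ground and analysed with its salt. Stocks will be built from pool C (g/kg soil) = measured organic C (g/kg) × salt-inclusive pellet mass / starting dry soil mass, in which salt dilution cancels.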